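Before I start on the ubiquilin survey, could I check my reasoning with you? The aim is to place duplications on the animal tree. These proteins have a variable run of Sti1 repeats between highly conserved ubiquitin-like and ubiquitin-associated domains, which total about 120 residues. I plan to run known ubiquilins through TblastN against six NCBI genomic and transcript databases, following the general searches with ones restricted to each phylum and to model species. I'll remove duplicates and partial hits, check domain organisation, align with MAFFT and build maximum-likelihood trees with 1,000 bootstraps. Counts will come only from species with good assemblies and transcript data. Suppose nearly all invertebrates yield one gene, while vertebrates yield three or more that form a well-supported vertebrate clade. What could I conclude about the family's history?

The natural reading is that the ancestral animal had one ubiquilin and the family expanded on the vertebrate line. What would undo that is a set of invertebrate copies you had missed, so let me think about how likely those are.

The Sti1 region varies, but roughly 120 highly conserved residues give TblastN plenty to find, even when introns split them. Your phylum-restricted searches stop vertebrate hits from crowding out weaker ones. Discarding partial hits could lose a real gene in a fragmented genome, but you are counting only species with good assemblies and transcripts. An occasional highly divergent copy might escape, yet changing the story would take the same failure across many independent phyla.

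Could the ancestor have had several copies that invertebrates then lost? That would require repeated losses, and I would expect different vertebrate paralogues to group with different invertebrate genes. A well-supported clade holding all the vertebrate copies argues against it.

So your reasoning holds. You could conclude that animals most likely began with a single ubiquilin, that most invertebrate lineages kept one, and that the vertebrate copies arose by duplication after the split from their closest sampled invertebrate relatives. Place each duplication on the branch leading to the species that share the resulting paralogues, since some may be early vertebrate events and others much younger. The few invertebrates with extra copies represent independent duplications wherever those copies cluster within their own lineage.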